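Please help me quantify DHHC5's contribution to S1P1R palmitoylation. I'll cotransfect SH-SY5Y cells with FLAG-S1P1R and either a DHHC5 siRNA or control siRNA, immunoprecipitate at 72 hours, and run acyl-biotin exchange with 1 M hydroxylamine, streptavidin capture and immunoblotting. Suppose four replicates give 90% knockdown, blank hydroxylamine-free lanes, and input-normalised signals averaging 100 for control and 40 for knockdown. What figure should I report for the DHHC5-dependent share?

I'll start with the arithmetic: a fall from 100 to 40 removes 60% of the signal per unit of receptor. What I need to check is whether anything besides DHHC5 loss could produce much of that fall.

The siRNA can repress unintended transcripts through its seed sequence, which a control siRNA would not reproduce. Transfection stress is shared between the arms, though, and input normalisation handles changes in receptor abundance. An off-target effect would have to change acylation per receptor substantially, for example by suppressing another relevant acyltransferase. That is possible, but much less likely than the effect of removing 90% of a palmitoylating enzyme that shares the plasma membrane with this receptor. A second siRNA or a resistant rescue construct would secure the attribution, but I see no basis for discounting the number.

Next I think about the chemistry and beads. Unblocked cysteines can take up biotin, receptor can stick to streptavidin resin, and antibody heavy chain can run near the receptor. Any of these would also show without hydroxylamine, and those lanes are blank. Hydroxylamine itself can cause some protein loss at 1 M, but near neutral pH it mainly cleaves thioesters, and the same receptor receives the same treatment in both arms. It would take a 2.5-fold difference in recovery to mimic this result, and I see no reason for one.

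Finally, residual DHHC5 tempts me to divide 60 by 0.9, giving 67%. That assumes palmitoylation is proportional to enzyme abundance, which these data don't establish, so I would leave it uncorrected.

I would report that about 60% of the steady-state FLAG-S1P1R palmitoylation signal is DHHC5-dependent at 90% knockdown in these cells. Complete removal might reveal a somewhat larger share, and the figure measures dependence without proving direct transfer by DHHC5.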